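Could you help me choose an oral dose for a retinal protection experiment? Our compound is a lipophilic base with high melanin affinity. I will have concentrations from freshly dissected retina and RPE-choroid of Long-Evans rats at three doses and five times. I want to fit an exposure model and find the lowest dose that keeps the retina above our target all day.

Change the dissection before modeling. Traces of drug-rich RPE-choroid inflate retinal readings, which would lead you to underdose. Fix each eye in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature, then lift the retina and remove remaining pigment.

Because fixation can depress concentrations, compare fixed and fresh fellow eyes from about three dosed rats, measuring whole posterior segment weight and drug content, plus drug in the formalin. Report any bias. Fit the fixed retinal values as approximations, and choose a dose that clears your target comfortably.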